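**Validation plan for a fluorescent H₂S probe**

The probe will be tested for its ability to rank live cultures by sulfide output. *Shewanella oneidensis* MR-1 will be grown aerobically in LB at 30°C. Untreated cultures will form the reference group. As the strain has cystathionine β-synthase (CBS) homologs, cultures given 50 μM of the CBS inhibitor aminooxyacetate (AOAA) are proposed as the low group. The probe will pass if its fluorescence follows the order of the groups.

The proposed order would fail a working probe. AOAA at this dose elevates H₂S in these cultures, as does *cysK* deletion. The strain's CBS homologs are annotated as cysteine synthases, normally sulfide consumers, and homology alone permits a shift either way.

Every group will therefore be assayed independently by methylene blue, below saturation and normalized to cell density. A reproducible elevation will stand, with wild-type, Δ*cysK* and complemented cultures compared to test whether that gene limits release. The probe will be judged against this measured ranking.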